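Urine turns watery after a long drink, so metabolomics people divide concentrations by osmolality, a measure of total dissolved material. I've been reading that some signals don't dilute with the urine. Quarter the osmolality and such a signal appears to quadruple. What I take from this is that a ratio's curve can be shaped entirely by its bottom half.

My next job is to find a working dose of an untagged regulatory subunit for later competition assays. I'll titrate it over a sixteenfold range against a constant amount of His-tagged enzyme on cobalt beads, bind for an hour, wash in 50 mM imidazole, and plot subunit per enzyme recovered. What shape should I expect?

Here too I'd be dividing by something that might drift along my horizontal axis, which would bend the curve. Dose corresponds to drinking, and recovered enzyme to osmolality. The likely direction is reversed, though: osmolality falls and invents a rise, whereas enzyme may climb and mask one. I could see an early plateau and choose a dose at which captured subunit is still increasing steeply.

The fact to remember is that prey binding can improve recovery of a His-tagged bait through stringent imidazole washes. I don't know whether it will for this pair. I'll add an enzyme-only tube and an enzyme-free blank at every dose, then choose my dose from blank-subtracted subunit at fixed enzyme input, without calling the curve an affinity. Recovered enzyme gets a separate plot, and becomes a divisor only if it stays flat across replicates.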